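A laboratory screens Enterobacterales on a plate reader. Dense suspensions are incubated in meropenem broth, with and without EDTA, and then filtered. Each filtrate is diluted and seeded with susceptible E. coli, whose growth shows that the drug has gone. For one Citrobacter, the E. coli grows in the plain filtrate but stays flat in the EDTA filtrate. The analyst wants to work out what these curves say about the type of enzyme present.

Start with what determines the remaining drug. In a simple first-order model,

ln(C₀/C) = k × A,

where C₀ and C are the initial and final concentrations, k is activity per cell, and A is cell density integrated over time. The indicator grows when kA is large enough.

A large A can therefore compensate for a small k, allowing a weak chromosomal serine enzyme such as SED-1 to clear meropenem. Likewise, EDTA could lower k by inhibiting a metallo-β-lactamase (MBL), or lower A by helping meropenem suppress the cells. The second route is plausible but unproven, and these curves cannot distinguish them.

The checks follow from separating the factors. Reduce A by measuring carbapenem MICs at standard inoculum. Look for the source of k with carbapenemase PCR. Then target k by comparing imipenem with imipenem-relebactam, including serine, MBL and cell-free controls. Drug preserved by relebactam points to a serine enzyme.

Some MBL producers have low MICs, escape PCR and test susceptible to ceftazidime-avibactam. Inhibitor testing or sequencing must therefore precede any dismissal of the signal or lifting of precautions.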